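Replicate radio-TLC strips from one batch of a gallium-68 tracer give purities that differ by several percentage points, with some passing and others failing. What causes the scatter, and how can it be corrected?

The likeliest cause is inconsistent spotting and development, since replicates from one vial should agree within about one or two percentage points. Large spots tail, an origin below the solvent level washes off, and strips touching the tank wall run unevenly. Apply 1 to 2 µL, 1.5 cm from the bottom, and develop for the same distance in about 5 mm of fresh solvent in a covered tank. Keep the delay before development short and fixed, and avoid heat, because drying can fix some tracer at the origin. Store the strips with desiccant.

Counting comes next. With too few counts, the small impurity peak is noisy, while too many cause dead time losses in the main peak. Collect at least 10,000 counts within the detector's linear range, subtract background and use fixed integration regions. If you cut strips, cut in the valley between peaks and correct for decay, since gallium-68 loses about 1% a minute.

The sample itself may also vary. Colloid can settle or stick to surfaces, unquenched reactions can keep labelling, and radiolysis can lower purity over time. Mix the vial and spot all replicates together with fresh tips. A steady rise in purity calls for a longer reaction, while a steady fall may call for a stabiliser such as ascorbate.

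To tell these apart quickly, rescan one passing and one failing strip three times each. If the same strip gives different answers, look at counting and integration. If each holds its value, the difference is on the strips, so look for tailing, splashes or extra origin activity. Then have one person run five strips together under the conditions above.

If they still scatter, try a new pack of strips and run a free gallium control to confirm the separation, with HPLC as a cross-check if available, remembering that it misses colloid. Treat the batch as unresolved until you find the cause, rather than choosing the passing strips.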